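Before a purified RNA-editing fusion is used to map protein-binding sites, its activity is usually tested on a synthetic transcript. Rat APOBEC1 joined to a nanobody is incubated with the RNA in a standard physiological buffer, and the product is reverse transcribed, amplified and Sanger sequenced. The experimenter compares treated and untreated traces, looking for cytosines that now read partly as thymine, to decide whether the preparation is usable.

Physiological buffer can make active enzyme appear dead. Salt and cooling both inhibit this fusion, and editing may be undetectable at just 75 mM NaCl or at 25 °C. Incubate overnight at 37 °C in about 20 mM final NaCl, counting salt from the protein stock. Even then, expect only about a quarter conversion at favorable sites. During targeting, cold saline holds the enzyme off until warm, low-salt buffer replaces it. These limits rest on one construct and reports from other laboratories are mixed, so verify them with a salt series.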